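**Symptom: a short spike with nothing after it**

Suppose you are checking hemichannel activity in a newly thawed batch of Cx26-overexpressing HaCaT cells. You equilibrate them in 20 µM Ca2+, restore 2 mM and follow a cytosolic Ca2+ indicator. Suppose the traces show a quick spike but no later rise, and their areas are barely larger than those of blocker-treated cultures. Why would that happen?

**Explanation.** Starting these cells at 20 µM abolishes the second phase of their response. From 60 µM, a spike within 20 seconds is followed by a broad wave that crests at 2–3 minutes. That wave contributes heavily to the area, so losing it narrows the difference from blocked cultures. A small area under these conditions is no evidence that the batch has inactive channels.

The mechanism is unknown, and neither of two proposals has been tested. One is that the wave comes from intracellular stores, which empty at 20 µM. The other is that it reflects continuing entry through hemichannels, which weakens as prolonged opening depolarizes the cells. Recovering the wave does not distinguish between them.

**Action.** Starting at 60 µM preserves the wave. Equilibrate fresh cultures at that level for 15 minutes at room temperature and take a baseline. Add 2 µL of 1 M CaCl2 to the 1 mL bath, beside the imaged field, and record for ten minutes. Include matched cultures with a validated hemichannel blocker, and judge the batch from this repeat.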